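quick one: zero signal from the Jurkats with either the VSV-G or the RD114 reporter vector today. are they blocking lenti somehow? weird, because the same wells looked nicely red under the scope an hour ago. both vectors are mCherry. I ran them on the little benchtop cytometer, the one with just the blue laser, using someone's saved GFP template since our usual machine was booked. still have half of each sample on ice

Almost certainly not. Your red cells suggest the transduction worked, but a 488 nm laser barely excites mCherry, and a GFP template looks at green emission, around 530 nm, where mCherry gives essentially nothing.

1. Run the remaining halves on a machine with a 561 nm laser and a filter near 610/20, often labelled mCherry or PE-Texas Red. A 532 nm laser also works, but a 640 nm red laser won't. Set the gate on untransduced Jurkats, and add a viability dye such as DAPI if there's a violet laser. Avoid PI, which overlaps with mCherry.

2. If you can get a slot today, keep the cells on ice in the dark. Otherwise, fix them in 1 to 2% methanol-free formaldehyde for 15 minutes, wash, and store in PBS at 4°C in the dark. The signal should keep for a few days. Treat the negative control the same way, and skip DAPI on fixed cells.

3. If no suitable cytometer is available, count red and total cells in several microscope fields for a rough percentage. If the samples are still sterile, you can also put some back in culture and run them later.

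I wouldn't spend the remaining cells trying the benchtop's red channels. You might see the brightest ones, but you'd underestimate the percentage.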